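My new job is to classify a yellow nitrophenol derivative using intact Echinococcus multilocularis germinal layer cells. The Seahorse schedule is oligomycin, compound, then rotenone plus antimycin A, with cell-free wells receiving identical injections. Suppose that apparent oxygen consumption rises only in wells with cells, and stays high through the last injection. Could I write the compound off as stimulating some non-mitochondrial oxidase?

A coloured compound might disturb the optical sensor, but quiet cell-free wells would dispose of that worry.

I am really relying on a test of the form "if it's genuine, the blocker will abolish it". Where the blocker is ineffective, genuine and spurious effects both persist, so everything fails. I could discard a real uncoupler and go hunting for an imaginary oxidase.

In these cells, rotenone plus antimycin A can leave consumption unchanged although uncouplers still work, so persistence wouldn't place the activity outside mitochondria. No one knows why, and just one laboratory has reported it. I'll first try the pair against vehicle, proving the stocks on mammalian cells.

If my cells don't respond, that injection goes. I'll take the compound's rise as a fraction of each well's preceding rate under oligomycin, beside FCCP and DMSO controls. Then I'll treat cells for an hour at 10 µM and stain with 0.1 µM TMRE for 30 minutes. Lost membrane potential alongside faster consumption would support uncoupling.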